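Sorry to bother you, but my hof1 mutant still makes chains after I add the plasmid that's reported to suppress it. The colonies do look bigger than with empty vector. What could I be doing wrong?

You may be doing nothing wrong. A suppressor can improve growth without fixing division, so check whether the report actually showed fewer chains, and with which allele, background, temperature and plasmid copy number.

Partial rescue is easy to miss by eye. Grow three transformants to log phase under selection, since cells that lose the plasmid can chain again, alongside empty vector and a HOF1 plasmid control. Fix, sonicate briefly, and count how many of 200 groups have three or more cell bodies.

Fewer chains than with empty vector means it's working. If the counts match, digest the fixed cells with Zymolyase, since chains that now fall apart have finished cytokinesis and only failed to separate. If that shows no difference either, sequence the insert and try a lower temperature or a 2-micron version.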